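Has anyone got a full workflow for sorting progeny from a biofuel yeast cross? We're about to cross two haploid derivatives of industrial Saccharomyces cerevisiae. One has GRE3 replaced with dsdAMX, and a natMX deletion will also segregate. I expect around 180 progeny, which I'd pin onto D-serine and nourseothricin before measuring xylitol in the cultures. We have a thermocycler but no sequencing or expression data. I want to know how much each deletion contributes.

Score natMX on plates, but add a molecular check for dsdAMX. In lab-strain progeny, D-serine calls can be wrong about one time in ten, possibly one in five. That estimate has only one cross and one locus behind it, so let the check tell you about your industrial background.

Ordinary controls can't do this job. The parents represent just two genotypes, duplicate pins reproduce systematic mistakes, and errors in both directions can leave a convincing 1:1 ratio. With balanced alleles, a random, symmetric error rate e multiplies the estimated effect by about 1 − 2e, so 10% errors cost you about 20% of it.

1. Record the plate calls. Choose 20 D-serine-positive and 20 D-serine-negative progeny, including both nourseothricin classes in each set, and add both parents.
2. Take cells from the same stocks you will use for the xylitol measurements.
3. Test for both alleles. Try three-primer colony PCR first, with one primer flanking GRE3, one inside the cassette and one inside the native gene. Position them so that the deletion and intact alleles give products of different sizes, and confirm this on the parents.
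4. Enter the PCR results in a separate column. Repeat any reaction that fails or disagrees with the plate.
5. If even one mismatch is confirmed, type all 180 progeny and review your medium. Correcting only the sampled strains would leave any errors in the rest untouched.
6. If there are no mismatches in n progeny, the error rate is below about 3/n at 95% confidence. For 40, that is 7.5%. Accept the plate calls if you can tolerate that, and otherwise test more. For example, 100 matches bring the limit to about 3%.
7. Correct any wrong calls, leave unresolved genotypes missing, and estimate each deletion's contribution to xylitol from the final table.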